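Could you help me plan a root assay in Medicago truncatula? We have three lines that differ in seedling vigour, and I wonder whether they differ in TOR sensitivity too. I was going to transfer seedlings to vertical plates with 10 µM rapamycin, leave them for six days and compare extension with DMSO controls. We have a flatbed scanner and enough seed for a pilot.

The most important change is to record growth daily. In Arabidopsis, rapamycin's effect on agar can be gone within two days, possibly through precipitation. If that happens here, your total would show about a third of the early inhibition or less, hiding differences between lines. The evidence comes from narrow conditions, so let your pilot establish the timing in Medicago.

1. Pour plates shortly before use and store them in the dark. Keep DMSO equal, for example at 0.1%, and give each line replicate drug and solvent plates.
2. Include plates with AZD-8055, a TOR inhibitor with lasting action. About 0.6 µM halves Arabidopsis root growth and is a reasonable starting dose.
3. Mark every tip on the back of the plate at transfer and each 24 hours for six days. Look for precipitate as you go.
4. Scan once at the end beside a ruler, then trace between successive marks.
5. For every line and day, compute R = mean treated increment / mean increment of that line's solvent control. Running totals would carry early inhibition into later days.
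6. Plot R by day, with uncertainty from replicate plates.
7. Use the pilot to fix one window for all three lines. If R heads back to 1, take the early inhibited period, probably two days, and report recovery time separately. If R drops and stays down, use the plateau or the total.
8. In the main experiment, model log growth within that window and test the line-by-treatment interaction, accounting for plate. Present the full time course alongside it.

If roots recover on rapamycin but stay slow on AZD-8055, suspect the compound before concluding resistance. Extra rapamycin may only form more precipitate.

Before claiming altered TOR sensitivity, run AZD-8055 from roughly 0.03 to 10 µM and compare the concentrations that halve growth. Any question about FKBP12 still needs rapamycin, because AZD-8055 acts without that protein.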